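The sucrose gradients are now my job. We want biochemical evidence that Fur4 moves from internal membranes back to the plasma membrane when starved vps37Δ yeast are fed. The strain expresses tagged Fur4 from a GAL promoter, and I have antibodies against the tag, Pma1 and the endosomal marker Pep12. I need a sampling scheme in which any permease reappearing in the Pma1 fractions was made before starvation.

My reflex would be to add cycloheximide before feeding, but that would stop the very movement I am supposed to show. At 0.1 mg/ml, it leaves endocytosed Fur4 inside vps37Δ cells. I would get a band that never shifts and might conclude that there is no return route.

The GAL promoter gives me another way to follow old protein. After 90 minutes of induction, I will add glucose for 20 minutes, harvest a reference sample, and wash the rest into carbon-free medium. About an hour later I will harvest again and divide the remaining cells. One flask gets glucose alone, and the other gets glucose with the drug. I will sample both at 3, 10, 30 and 60 minutes.

For each gradient, I will divide the Fur4 signal in the Pma1 fractions by total Fur4. That share should recover only in the first flask, which supplies my recycling measurement. Wild type would be useless as a positive control because it delivers Fur4 to the vacuole. The evidence for the block comes from imaging and uptake, so I will also check uracil uptake in both flasks.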